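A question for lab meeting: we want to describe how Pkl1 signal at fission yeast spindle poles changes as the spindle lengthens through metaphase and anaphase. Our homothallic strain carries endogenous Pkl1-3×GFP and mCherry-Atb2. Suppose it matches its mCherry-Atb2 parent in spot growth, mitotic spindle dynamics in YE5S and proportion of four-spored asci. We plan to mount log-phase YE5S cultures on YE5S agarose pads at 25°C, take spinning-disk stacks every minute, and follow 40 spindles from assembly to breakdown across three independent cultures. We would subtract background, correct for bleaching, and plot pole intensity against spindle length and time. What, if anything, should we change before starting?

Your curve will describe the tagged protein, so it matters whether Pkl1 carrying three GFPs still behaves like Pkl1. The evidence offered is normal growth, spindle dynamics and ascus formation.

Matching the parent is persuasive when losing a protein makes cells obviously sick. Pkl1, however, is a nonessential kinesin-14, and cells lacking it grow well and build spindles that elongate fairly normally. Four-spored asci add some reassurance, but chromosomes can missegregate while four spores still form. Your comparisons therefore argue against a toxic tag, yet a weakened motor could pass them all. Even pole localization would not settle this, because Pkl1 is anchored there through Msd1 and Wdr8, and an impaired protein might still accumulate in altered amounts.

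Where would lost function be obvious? Pkl1 helps hold microtubule minus ends at the poles, so its failure tends to show as microtubules protruding beyond them. Your mCherry-Atb2 channel will display that in the very cells you measure, without any extra strain.

Is there a reason to expect trouble that your controls missed? There would be if you were filming a different kind of division or using another medium, where the demands on the motor could change. A homothallic strain can mate and enter meiosis, but that requires starvation. Log-phase cells moved from YE5S onto YE5S pads will divide by mitosis, which is exactly where spindle dynamics matched the parent. A subtle defect remains conceivable, as with any fusion, but nothing here justifies delaying a descriptive experiment.

One-minute stacks sample a roughly half-hour mitosis well, and the poles should be resolved by metaphase. Bleaching could imitate an anaphase decline, but you already correct for it. Forty spindles from three cultures should show whether the curve repeats.

I would start as planned with this strain, and glance at the tubulin channel for protrusions while tracing the spindles. I am fairly confident you will get a sound description of pole signal through mitotic metaphase and anaphase.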